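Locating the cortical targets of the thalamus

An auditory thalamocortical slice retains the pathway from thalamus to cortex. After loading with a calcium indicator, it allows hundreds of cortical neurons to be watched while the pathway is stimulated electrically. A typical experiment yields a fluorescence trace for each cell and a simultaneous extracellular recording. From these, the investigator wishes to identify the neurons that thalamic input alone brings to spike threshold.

Keep the stimulus strong and suppress the network. Recurrent bursts, called UP states, often need less current than short-latency spikes, so weakening the stimulus to avoid them also sacrifices directly driven cells.

Find a current that consistently triggers UP states in normal artificial cerebrospinal fluid (ACSF). Switch to ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate. Map there at the same current, provided UP states vanish and the early field potential is preserved. Support for the threshold ordering is limited, so test it by stepping through currents.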